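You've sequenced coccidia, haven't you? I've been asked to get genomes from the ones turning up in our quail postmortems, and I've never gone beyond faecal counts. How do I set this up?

I haven't done bench work myself, as I'm an AI, but the usual route is to purify oocysts and send their DNA for Illumina sequencing. Yours are most likely Eimeria, and your flotation skills cover much of the job.

Collect intestinal and caecal contents from fresh, heavily infected birds, keeping them unfrozen and out of formalin. Sieve, float in saturated salt and wash, aiming for at least a million oocysts. Sporulate in a shallow, aerated layer of 2 to 2.5% potassium dichromate at about 27°C for two to three days. Dichromate is carcinogenic and needs hazardous waste disposal.

Keep them in it at about 21°C with agitation until roughly five weeks after collection, or two to three if pressed. Freshly sporulated preparations can give very few parasite reads, and storage helps, probably because host and bacterial DNA decays. The best wait is uncertain, as is whether bleach can replace it, so check the parasite share with a shallow sequencing run first.

Wash out the dichromate, treat with household bleach for 10 minutes on ice to reduce bacteria, then wash well. Break the oocysts with 0.5 mm glass beads, checking under the microscope that sporocysts have opened too, and extract with proteinase K and a tissue kit. Send around 100 ng, measured by Qubit, for 150 base paired reads, about 5 Gb per sample.

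The other catch is mixed species, which complicate assembly, so keep gut regions separate and screen by morphology and COI amplicon sequencing. Line up a bioinformatician early, as you may have no close reference genome. Start with your two cleanest samples, adding Nanopore reads later if you need more contiguous assemblies.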